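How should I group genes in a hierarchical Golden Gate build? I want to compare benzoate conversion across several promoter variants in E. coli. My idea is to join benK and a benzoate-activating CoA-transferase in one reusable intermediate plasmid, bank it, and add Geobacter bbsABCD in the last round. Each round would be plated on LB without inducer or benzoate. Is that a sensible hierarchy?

Regroup it so that bbsABCD arrives in the same round that brings the other two together. An intermediate has to survive in cells just as a final construct does. On rich medium without added benzoate, E. coli yields no correct clones of BenK plus the transferase, although either clones alone. Include the benzoyl-CoA-consuming enzymes and the combination becomes obtainable, with uptake and activation intact.

Bank the three parts separately and combine them in one reaction. Sequence the candidates, assay thioester formation, and confirm that benzoate inhibits their growth more than that of a transporter-free strain, since toxicity favours inactive mutants.

Is this certain to work for you? The failure of the pair and the success of the larger design are solid for one E. coli cloning system. Whether they carry over to your Golden Gate vectors isn't established. You can find out by assembling both versions in parallel, with identical backbone, competent cells and uninduced LB, and comparing the fractions of sequence-correct clones. Either way, base the library on the three-part assembly.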